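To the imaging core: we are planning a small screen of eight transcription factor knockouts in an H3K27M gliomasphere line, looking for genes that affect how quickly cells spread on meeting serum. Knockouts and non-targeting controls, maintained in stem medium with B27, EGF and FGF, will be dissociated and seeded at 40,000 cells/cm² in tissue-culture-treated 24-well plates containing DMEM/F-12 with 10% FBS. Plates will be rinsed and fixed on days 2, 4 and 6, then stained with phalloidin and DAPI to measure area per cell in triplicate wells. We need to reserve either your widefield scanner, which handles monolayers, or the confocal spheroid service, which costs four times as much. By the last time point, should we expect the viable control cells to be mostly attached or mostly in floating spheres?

Floating growth in this line is a behavior seen in serum-free medium with EGF and FGF, and the assay removes those conditions. Ten percent FBS supplies vitronectin and fibronectin, which adsorb to tissue-culture-treated plastic and support integrin-mediated attachment. Serum combined with growth factor withdrawal also generally pushes glioma stem-like cells toward a flattened, astrocyte-like form. Starting from dissociated cells gives each one direct access to the surface.

The H3K27M mutation could be a reason for doubt, since it restrains differentiation. However, attachment and spreading do not require terminal differentiation, and the mutation does not generally prevent either. The lack of a laminin coating would matter more in stem medium than in serum. Some cells may die after the switch and float, but they would not count toward the viable population. Early aggregates are also possible, although on this surface they would be expected to settle and spread outward well before day 6.

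Crowding deserves more attention, because area per cell reports spreading best when cells have free space. At 40,000 cells/cm², each seeded cell has 2,500 µm² available, which a well-spread glial cell can cover. Continued division could therefore make later measurements reflect cell number more than spreading. That is a risk to interpretation, but the likely result would still be an attached layer suitable for widefield imaging. The spheroid service would also add little to a protocol that rinses away floating material before fixation.

The viable controls should be mostly attached on day 6, with fairly high confidence, so the widefield scanner is the one to reserve. Recording nuclear density from the existing DAPI images will show whether crowding could explain any differences in area.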